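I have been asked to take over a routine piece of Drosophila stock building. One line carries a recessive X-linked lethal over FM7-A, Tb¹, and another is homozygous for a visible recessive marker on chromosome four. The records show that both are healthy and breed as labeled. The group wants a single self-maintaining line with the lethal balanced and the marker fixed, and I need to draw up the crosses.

Most people would cross the lines, backcross, and pick marked balancer flies of both sexes. I would find the females and wait indefinitely for the males. FM7-A is a translocation in two pieces. Ts(1) bears Bar and Tubby, while Ts(4) is an unmarked fourth joined to the rDNA and essential X-tip genes. A Ts(1)/Y male with two marker fourths lacks Ts(4) and dies. His brothers with the lethal die too, leaving no fathers.

I will therefore write both pieces into my diagrams and distrust Mendelian yields wherever they segregate. First I will cross the stock's virgins to fluorescent FM7c males and keep the non-Tubby daughters, which are lethal/FM7c. Then I will introduce the marker and make it homozygous, eliminating any lingering Ts(4). If Tubby is indispensable, Dp(1;f)1187 can supply the X tip instead.

To check the replacement balancer, I will cross females carrying it to homozygous marker males and backcross the balancer daughters. About half the balancer sons should show the marker, whereas the translocation would give essentially none.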